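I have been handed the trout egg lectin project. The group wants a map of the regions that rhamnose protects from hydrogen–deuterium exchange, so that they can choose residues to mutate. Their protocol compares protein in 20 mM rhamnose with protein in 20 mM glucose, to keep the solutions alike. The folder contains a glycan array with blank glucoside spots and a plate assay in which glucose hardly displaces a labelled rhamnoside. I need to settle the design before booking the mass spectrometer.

The natural first move is to run both conditions and subtract. But that map shows rhamnose protection cleanly only if glucose leaves the protein empty. Do I know that?

The array glucosides are attached at the anomeric carbon, so they could never enter a pocket that buries it. The plate assay watches only the rhamnoside's sites. A separate pocket for free glucose would pass unnoticed through both, even with an affinity matching that for rhamnose. Protection by glucose could then cancel real signal or look like exposure caused by rhamnose, and we might mutate the wrong residues. I have no good estimate of how likely this is, so a direct measurement comes first.

1. I will run isothermal titration calorimetry with rhamnose, glucose and a few unlike sugars. I will start at 50 µM protein, with twenty 2 µL injections of 20–50 mM sugar in the same buffer, then adjust to end severalfold above the dissociation constant, Kd.
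2. I will subtract sugar-into-buffer blanks and fit. If n[protein]/Kd is under about 1, the site count n is poorly defined, so I will fix several plausible values and see whether Kd stays put.
3. Any flat run gets repeated at a different temperature, in case binding simply gave little heat.
4. I will divide each sugar's half-inhibitory concentration and Kd by those of rhamnose. Similar ratios fit shared sites. If the inhibition ratio is far greater, I will titrate again with saturating rhamnose in cell and syringe, expecting independent binding to remain.
5. I will select the reference by occupancy, 20/(Kd + 20) with Kd in mM. Even 80 mM means a fifth of the sites are filled, so weak binding matters here.

Only then will I make the difference map. I will include protein in buffer alone too, so that any protection by the reference is visible.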